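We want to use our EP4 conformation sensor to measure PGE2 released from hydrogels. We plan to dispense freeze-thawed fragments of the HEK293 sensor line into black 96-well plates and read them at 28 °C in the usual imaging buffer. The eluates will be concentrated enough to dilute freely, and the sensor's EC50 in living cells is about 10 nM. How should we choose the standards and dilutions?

Your only guide to the working range comes from a different preparation from the one you will use. Binding constants can depend on a protein's surroundings, so they may move even when the readout involves no amplification.

Here the number belongs to living cells, while the measuring will be done by fragments. Eluates diluted to around 10 nM could land at the foot of the curve, where different release rates look alike.

Prostanoid receptors can lose affinity when cells are broken, even in matched buffer. The cause is unknown and results differ between labs, so check your own material. Plan for an EC50 10 to 30 times higher, or 100 to 300 nM. Run eight half-log standards from 3 nM to 10 µM on fragments and intact cells together, and confirm that both curves saturate before normalizing. Then dilute the eluates to fall near the midpoint you measure in fragments.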